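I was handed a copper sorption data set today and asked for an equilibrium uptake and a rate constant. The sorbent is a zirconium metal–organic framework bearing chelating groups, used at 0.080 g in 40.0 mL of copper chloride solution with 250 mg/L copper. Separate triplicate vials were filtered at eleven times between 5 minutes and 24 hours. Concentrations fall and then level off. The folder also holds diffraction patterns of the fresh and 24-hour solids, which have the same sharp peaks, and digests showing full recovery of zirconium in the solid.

The first thing most people would do is calculate uptake and fit a pseudo-second-order curve. That assumes uptake only rises, so I should consider whether it could fall here.

It can fall when a sorbent transforms during the test. ZIF-8 in copper chloride can end up holding a fifth to a quarter less than it did at half an hour, probably through weak binding and framework collapse. Results on that differ among labs, so anyone working with a framework should check their own solid and time course.

My solid has the same structure after a day in the solution, and it has kept its zirconium. There is no transformation to drive release, which fits the steady fall in concentration. I will use the standard analysis.

1. I will convert each concentration Cₜ using q = (C₀ − Cₜ)V/m, with C₀ = 250 mg/L, V = 0.0400 L and m = 0.080 g. Nothing can exceed the 125 mg/g supplied, which gives me a quick arithmetic check.
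2. I will plot mean uptake against time, with the scatter of the triplicates.
3. I will average the successive late points that agree within error to obtain the measured equilibrium uptake.
4. I will fit t/q = 1/(kqₑ²) + t/qₑ. On a plot of t/q against t, equilibrium uptake qₑ is the reciprocal of the slope, and the rate constant k is the slope squared divided by the intercept.
5. As with any fit, I will inspect the residuals and confirm that the fitted qₑ matches the measured plateau.
6. I will report qₑ in mg/g and k in g/(mg·min), with uncertainties, dose, starting concentration, pH, temperature and contact times.

The folder already contains what I need, so I see no reason to request more experiments or adjust the uptake. The result can be attributed to the original framework.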